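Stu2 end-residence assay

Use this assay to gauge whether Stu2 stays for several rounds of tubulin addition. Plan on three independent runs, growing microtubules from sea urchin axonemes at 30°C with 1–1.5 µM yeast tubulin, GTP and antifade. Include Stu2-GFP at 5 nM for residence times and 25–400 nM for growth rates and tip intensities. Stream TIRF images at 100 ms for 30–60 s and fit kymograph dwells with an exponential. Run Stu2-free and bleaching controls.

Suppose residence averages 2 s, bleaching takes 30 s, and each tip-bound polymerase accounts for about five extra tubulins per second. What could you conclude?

I need the number of tubulins added during one visit, which is the residence time multiplied by the addition rate per polymerase. Two seconds at five extra tubulins per second gives about ten.

Could the imaging distort that dwell? Disappearance occurs at 0.5 per second and bleaching contributes only about 0.033 per second, so the corrected residence is roughly 2.1 s. An average visit also spans 20 frames, and an exponential fit can accommodate the few events too brief to detect. Neither effect matters much.

My more substantial question is whether I can combine a dwell measured at 5 nM with activity measured at 25–400 nM, where tips grow faster and carry several Stu2 molecules. Crowding or faster growth could shorten each visit. However, residence would have to fall about tenfold, to 0.2 s, to leave just one addition per visit, and even halving it leaves five. Nothing given suggests such a large change, and the rate is already expressed per tip-bound molecule, which accounts for occupancy. Spiking a little Stu2-GFP into unlabelled Stu2 would refine the number, but I would not expect it to overturn the interpretation.

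I would conclude that Stu2 acts processively, staying at the end for several rounds of addition and accounting for roughly ten extra tubulin dimers per visit. That argues against delivering one load of tubulin and immediately leaving. The figure is an average inferred from dwell times and growth, since individual additions are not observed.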